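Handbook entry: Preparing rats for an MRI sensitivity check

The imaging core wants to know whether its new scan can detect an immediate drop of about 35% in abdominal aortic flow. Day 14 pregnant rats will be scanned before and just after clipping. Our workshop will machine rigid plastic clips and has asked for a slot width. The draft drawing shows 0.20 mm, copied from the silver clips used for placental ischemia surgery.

Order slots of 0.43 mm, plus 0.38 and 0.48 mm, and choose among them by measuring flow. Even 0.23 mm removes roughly 85% of aortic flow at placement, so the draft design would test only whether the scanner detects near occlusion.

1. Specify the vessel, quantity and time on the drawing. The "40%" associated with the silver clips does not describe immediate aortic flow.
2. Outside the magnet, place a transit-time probe on a pilot rat's infrarenal aorta, below the clip site and above the bifurcation. The suggested width comes from older work and may not transfer to plastic.
3. Collect ten minutes of baseline and five minutes of clipped flow at constant anesthetic depth, so that the change reflects the clip.
4. Compute 100 × (1 − clipped flow / baseline flow) for each rat, making her the control for her own percentage drop.
5. Go slightly wider if the drop exceeds the target, or slightly narrower if it falls short, because the response is nonlinear.
6. Recheck after changing clip shape or rat size, since both affect the fit.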